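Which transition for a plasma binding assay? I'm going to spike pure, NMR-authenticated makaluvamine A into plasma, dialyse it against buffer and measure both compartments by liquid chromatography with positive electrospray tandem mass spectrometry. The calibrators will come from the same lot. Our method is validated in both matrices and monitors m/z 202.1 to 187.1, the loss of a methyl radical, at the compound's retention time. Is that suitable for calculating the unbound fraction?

Your analyte's structure is already established, and you are measuring it against its own standard. That makes the transition suitable, because all it has to report is how much makaluvamine A is present.

Trouble with methyl loss comes when someone uses it to infer an N-methyl group in an unidentified compound. Makaluvamine I has no methyl group, yet it loses •CH₃ and CH₄ in positive electrospray at 40 eV on a quadrupole time-of-flight instrument. You are drawing no structural conclusion from the fragment. NMR supplied the structure, and your validation covers the measurement in plasma and buffer.

Prepare calibrators in each matrix as your method specifies, let the dialysis reach equilibrium, and integrate the peak at the established retention time. Convert the areas to concentrations with the appropriate curve, allowing for any dilution. The unbound fraction is the concentration in the buffer compartment divided by that in the plasma compartment. Keep 202.1 to 187.1 as your quantifier and run the assay.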